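Flow cytometry is supposed to tell us how much receptor a cell displays. But the immune receptor Siglec-1 clings to sugars on its own cell, and one standard antibody then labels it poorly. Clip off the sugars and that staining climbs, while a different antibody's hardly moves.

Microscopists meet something similar when an antibody specific for a protein's precursor leaves certain vesicles dark, although a general antibody lights them up. That suggests the precursor has been processed, except that it happens in cells with no detectable processed form. Possibly the site is folded away. In each case, what you find depends on where your probe lands.

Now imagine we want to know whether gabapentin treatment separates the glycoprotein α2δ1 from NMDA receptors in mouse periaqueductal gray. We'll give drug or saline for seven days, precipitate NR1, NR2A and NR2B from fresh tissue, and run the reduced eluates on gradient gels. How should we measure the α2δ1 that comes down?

Again we're inferring quantity from binding, across molecules that differ in partners and perhaps in decoration. Whichever group has its site most obscured will be shortchanged most. Our precipitates take the place of those cells and vesicles, and if a pool is invisible even in saline controls, we could never see the drug release it.

Which site fails is something you have to be told. The antibody to residues 527–576 can find α2δ1 in lysate and with NR2A, but miss it with NR1 and NR2B. Unlike with Siglec-1, sugars are only a suspect, so removing them cannot replace a second antibody. Probe every eluate from both groups on replicate blots, for the α2 N terminus and for δ1, beside input and control IgG. Establish association by both signals reproducibly exceeding IgG, and believe a drug-induced loss when both fall despite comparable capture of the subunit.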